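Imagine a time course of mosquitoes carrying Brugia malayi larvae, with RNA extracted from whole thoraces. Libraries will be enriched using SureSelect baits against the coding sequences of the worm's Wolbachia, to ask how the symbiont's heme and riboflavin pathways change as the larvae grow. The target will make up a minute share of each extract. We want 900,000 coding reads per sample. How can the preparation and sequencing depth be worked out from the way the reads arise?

Most people would make libraries from total RNA and capture them directly. Following the molecules shows that this is right here.

Begin with the extract, a mixture of mosquito, worm and bacterial RNA that is mostly ribosomal. Library preparation copies that mixture, and the baits then alter its proportions. Of N sequenced reads, a fraction t maps to the target organism. Of those, a fraction c is coding. The useful count is therefore C = N × t × c, which rearranges to N = C / (t × c).

An extra purification saves sequencing only if it raises t × c. For the worm's own messages, poly(A) selection does so, because rRNA otherwise persists through capture and multiplies the required reads by roughly two to six. That result varies between labs, and anyone targeting the worm should check it with a pilot.

These baits, though, target a bacterium. Its messages lack the long, stable tails on which selection depends, so selecting would throw them away and drive t down. There is also little room to raise c. Wolbachia capture from total RNA gives about 90% coding reads even when the bacterium is extremely scarce.

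Setting c to 0.9 gives N = 900,000 / (0.9 × t), or one million divided by t. To obtain t, map the first reads to mosquito, worm and Wolbachia together, keeping multimappers, and take the bacterial share. If t were 0.1, a sample would need ten million reads. If it were 0.02, the sample would need fifty million.

Count coding reads without genes that overlap rRNA, and subsample the finished data to confirm that gene detection flattens. For this time course, build every library from total RNA, capture it directly and sequence it to one million divided by t.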